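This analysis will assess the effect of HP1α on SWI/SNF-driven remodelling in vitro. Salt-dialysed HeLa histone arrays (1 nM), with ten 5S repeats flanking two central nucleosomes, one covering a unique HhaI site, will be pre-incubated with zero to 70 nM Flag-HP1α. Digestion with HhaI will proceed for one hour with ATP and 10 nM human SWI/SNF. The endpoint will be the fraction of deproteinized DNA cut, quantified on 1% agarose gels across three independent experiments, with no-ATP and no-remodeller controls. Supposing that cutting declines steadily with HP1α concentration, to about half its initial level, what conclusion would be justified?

Your 1 nM array supplies about 12 nM nucleosomes and roughly 2.5 μM base pairs. At the top dose, you have 35 nM HP1α dimers, or about three per nucleosome and three or four per SWI/SNF. That is a sensible range for interfering with the remodeller or its engagement with nucleosomes.

The main alternative is that HP1α simply obstructs HhaI, which your no-ATP and no-remodeller controls would barely reveal because their cutting is already low. To halve the endpoint, however, it would have to block the exposed site at least half the time, and considerably more if HhaI is in its usual excess. HP1α binds short DNA and nucleosomes with roughly high-nanomolar to micromolar affinity and exchanges quickly. Arrays may strengthen binding, but one dimer per 70 base pairs, even if all were bound, is a sparse coat against an hour of digestion. Bulk condensation generally needs much higher concentrations too. Simple shielding is therefore unlikely to explain most of the decline.

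The hour-long incubation with excess SWI/SNF could also bring the uninhibited reaction near its plateau. That would understate inhibition rather than create it. For example, a first-order reaction falling from 80% to 40% cut has slowed about threefold.

You would be justified in concluding that HP1α inhibits SWI/SNF-dependent opening of this nucleosomal site in a dose-dependent manner, roughly halving the product at 70 nM under these conditions. Digesting naked template with limiting HhaI and 70 nM HP1α would be a quick confirmation. The result does not give a binding constant or distinguish action on the nucleosome from action on SWI/SNF.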